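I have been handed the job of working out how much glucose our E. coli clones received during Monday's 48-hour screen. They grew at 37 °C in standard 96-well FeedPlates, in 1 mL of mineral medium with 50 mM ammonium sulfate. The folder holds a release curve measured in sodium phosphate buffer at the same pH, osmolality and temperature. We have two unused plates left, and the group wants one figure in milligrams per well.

That curve records assayable glucose leaving silicone, which depends on the surrounding liquid. My medium contains 100 mM ammonium, and the buffer had none. Ammonium roughly halves the standard matrix's measurable delivery, levelling off above about 20 mM, possibly because ammonia reacts with glucose inside it. I would be reporting about double. One high-release silicone is nearly unaffected, but ours is standard.

I'll fill a spare plate with our cell-free medium, assay three wells per time point over 48 hours, and weigh to correct for evaporation. Then I'll fit mass = rate × time + initial burst, using points below about 13 mg.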